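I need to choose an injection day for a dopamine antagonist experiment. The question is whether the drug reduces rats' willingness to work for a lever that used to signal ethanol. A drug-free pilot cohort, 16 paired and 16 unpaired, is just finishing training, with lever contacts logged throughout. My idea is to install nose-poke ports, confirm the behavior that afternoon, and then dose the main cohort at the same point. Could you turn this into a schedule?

Choose the injection day after giving the pilot about four daily tests. An ethanol cue may support no preference in the first session, then reinforce poking in only some later ones, and perhaps only in sign-trackers. If you dose on a day when vehicle rats show no preference, the drug has no measurable effect of the cue to reduce.

1. On day 0, end training and use lever contacts to identify the sign-trackers. Write down your comparisons, including these animals versus the remaining paired rats.
2. On day 1, take out the ethanol port and install both apertures. If you habituate, give all rats a brief exposure without lever or ethanol, and use their pokes to balance the active side. No best duration is known, so look for poking that declines but persists.
3. On days 2 to 5, test without ethanol. Extend the lever for 2.5 seconds after each of the first three active pokes, then after every two on average (variable-ratio 2). Inactive pokes have no consequence. Allow 30 minutes from the first active poke, ending at 60 if none comes.
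4. For each day, subtract the unpaired group's active-minus-inactive difference from the paired group's. Model group, aperture and session jointly, correcting for multiple comparisons.
5. Examine both apertures over all days, as the preference may be transient. Log contacts with the earned lever separately, because they show attraction without establishing reinforcement.
6. Fix the main cohort's dosing window and any sign-tracker analysis in advance from this time course, keeping the same test sequence.

Habituation cannot replace those sessions. A brief exposure does not guarantee a first-day preference, and it is unproven that exploring new apertures causes the lag. Laboratories also differ: the lag comes from one group's ethanol work, while others commonly get food-cue effects in one session without describing habituation. Your pilot checks which timing applies to you.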